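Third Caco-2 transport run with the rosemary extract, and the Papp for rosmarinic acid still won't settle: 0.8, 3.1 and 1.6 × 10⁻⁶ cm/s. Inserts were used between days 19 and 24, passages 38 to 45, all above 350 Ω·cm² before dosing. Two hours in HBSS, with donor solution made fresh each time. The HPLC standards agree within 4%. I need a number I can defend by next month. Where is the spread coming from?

My best bet is variable leakiness during the assay. Rosmarinic acid crosses poorly and largely between cells, so small junction changes matter, and TEER before dosing misses damage from washing, HBSS or the extract. Measure TEER afterwards and include Lucifer yellow, with extract-free wells to check for optical interference. Set a cutoff beforehand, typically a Lucifer yellow Papp below 0.5 to 1 × 10⁻⁶ cm/s.

Next comes loss of compound, since rosmarinic acid can oxidise at pH 7.4. Measure the donor at both ends of the run, aim for at least 80% recovery, and acidify samples immediately. If a cell-free incubation shows loss, try ascorbate. Also check that receiver peaks exceed your quantification limit, as agreeing standards don't guarantee that.

For the next run, compare extract with matched pure rosmarinic acid in triplicate, sampling at 30, 60, 90 and 120 minutes. Use buffered HBSS containing calcium and magnesium at a fixed pH. Papp tracking Lucifer yellow indicates leakiness, and if only the extract wells leak, lower the dose. If it is an ethanolic extract that precipitates in HBSS, a lower dose may not be gentler, so check LDH release across a twofold series and stay below the lowest damaging dose. Poor recovery points to compound loss.

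Then complete three independent runs at days 21 to 22 within a few passages, and report the mean and SD with integrity and recovery data. If time runs out, 1.8 ± 1.2 × 10⁻⁶ cm/s is defensible as a preliminary estimate.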